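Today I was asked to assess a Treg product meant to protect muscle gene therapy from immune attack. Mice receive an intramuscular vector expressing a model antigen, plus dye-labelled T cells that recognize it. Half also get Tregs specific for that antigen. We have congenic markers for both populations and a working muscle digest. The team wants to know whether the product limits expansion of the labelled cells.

Most people would start by comparing draining nodes on day 3. But I would be counting only what had not yet left. If these Tregs hold divided responders in the node while control cells disperse, a useful product could show more cells and more division.

I will therefore time the response with responders alone, then choose consecutive days covering early division, spread to the spleen and shrinking node counts. Each day I need at least three to five mice per arm. I will obtain absolute responder counts and dye profiles from draining node, spleen, injected muscle and a non-draining node, with Tregs excluded.

Fewer responders across organs, retaining more dye, would persuade me, provided Annexin V and viability are unchanged. An excess in the node with deficits in spleen and muscle would suggest retention. If the response is Th1, CXCR3 staining will help me assess homing.

Support for retention is indirect and comes from infection, so I should test it here. I will repeat both arms with daily FTY720 from just before vector injection, confirm that divided cells stay out of the spleen, and see whether suppression persists.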